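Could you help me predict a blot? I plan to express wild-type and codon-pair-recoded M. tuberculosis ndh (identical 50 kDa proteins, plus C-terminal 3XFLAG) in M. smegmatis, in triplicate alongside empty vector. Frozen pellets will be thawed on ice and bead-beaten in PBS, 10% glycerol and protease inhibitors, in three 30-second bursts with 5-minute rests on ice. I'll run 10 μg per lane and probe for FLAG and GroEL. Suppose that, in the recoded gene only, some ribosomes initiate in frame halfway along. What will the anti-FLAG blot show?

Because the tag is C-terminal, any ribosome that starts in frame and reaches the end of the gene makes a FLAG-tagged product. Normal initiation gives 50 kDa plus about 3 kDa of tag. Initiation halfway along gives about 25 kDa plus the same tag.

The shorter product could escape detection if it folds poorly and is degraded in the cell. However, it is made continuously and 3XFLAG detection is sensitive, so turnover would have to be very fast, or initiation very rare, to erase it. A weakened band is more likely than an absent one.

Proteolysis during thawing and bead beating could also generate tagged fragments. Short bursts, cooling and inhibitors should keep this minor. Moreover, the two full-length proteins have identical sequences, so breakdown in the lysate should affect both similarly and is unlikely to mimic a distinct band confined to the recoded samples.

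The three wild-type lanes should therefore show a band at about 53 kDa, while the three recoded lanes should show that band plus a second at roughly 28 kDa. Empty-vector lanes should have no specific FLAG signal, and the GroEL probe should give a similar band near 60 kDa throughout. The recoded full-length band may be weaker, although internal initiation alone does not require that. The relative strength of the two FLAG bands will reflect stability, recovery and transfer as well as initiation frequency.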